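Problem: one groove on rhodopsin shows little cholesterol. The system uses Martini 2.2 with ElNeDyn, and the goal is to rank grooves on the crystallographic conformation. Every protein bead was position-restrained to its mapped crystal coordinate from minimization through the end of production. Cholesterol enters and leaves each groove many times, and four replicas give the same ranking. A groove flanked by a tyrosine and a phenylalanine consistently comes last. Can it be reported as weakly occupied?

Yes. Low occupancy can mislead when the elastic network is the only thing holding the protein. In that setup, a bulky side chain that belongs against the core can turn out into the membrane and reshape a groove without disturbing backbone RMSD. Here the restraints covered every bead from the outset, including those of the tyrosine and phenylalanine. Neither ring was free to swing away from its crystal orientation, so there is no reason to add orientation restraints or repeat the runs.

Continue with the ordinary analysis. Discard the period during which the lipids were still equilibrating, and use one contact definition for all grooves. For each replica, divide the number of frames with cholesterol in the groove by the number analyzed. Report the mean and the spread across the four replicas. Frequent arrivals and departures support the view that the low value reflects weak binding in this model and that sampling was adequate.

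Describe the restraints in the methods, and state that the ranking applies to the crystallographic conformation at the simulated membrane composition.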